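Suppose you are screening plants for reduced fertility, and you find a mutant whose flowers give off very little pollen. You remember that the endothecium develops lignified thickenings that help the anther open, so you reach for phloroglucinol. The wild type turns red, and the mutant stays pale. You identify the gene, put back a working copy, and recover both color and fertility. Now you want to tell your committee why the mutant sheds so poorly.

Many of you would say that reduced lignin likely prevents opening. But have you seen a closed anther? Your reagent chiefly detects coniferaldehyde residues, a small part of lignin. An anther can lose almost all that color, retain its lignin autofluorescence and open right on time. Little comes out because the pollen has aborted. And your working copy of the gene may have repaired two unrelated problems. We have too little evidence to say how often this happens, so you have to look.

Take at least three biological replicates, always alongside wild type, and begin with the two questions that matter most.

Does the anther open? Section buds and fresh flowers and stain them with toluidine blue. In Arabidopsis, cover stages 11 through 13, expecting the septum to be open at 12 and the stomium at 13. Watch for pollen that is present early and then vanishes.

What is inside? Use Alexander stain on the entire anther, because a shed sample misses whatever stayed behind. Purple means cytoplasm is present, and a crumpled green wall means abortion.

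Next, ask whether the survivors work. Count nuclei with DAPI, expecting three in Arabidopsis, and try germinating the grains on medium.

Then return to lignin. Put cleared anthers on the confocal, excite at 405 nanometers and collect from 420 to 530, without touching the settings between genotypes. A dim endothecium supports reduced deposition. A normally bright one suggests a compositional change, which you would confirm chemically.

Finally, do your crosses. If wild-type pollen sets no seed on the mutant, there is a female problem too. If reciprocal crosses of heterozygotes with wild type give under half heterozygotes, there is a gametophytic effect.

Tell your committee that dehiscence failed only if you find pollen inside closed or late anthers. If you find collapsed grains in anthers that open normally, tell them the pollen aborted, and present the color as a separate finding.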